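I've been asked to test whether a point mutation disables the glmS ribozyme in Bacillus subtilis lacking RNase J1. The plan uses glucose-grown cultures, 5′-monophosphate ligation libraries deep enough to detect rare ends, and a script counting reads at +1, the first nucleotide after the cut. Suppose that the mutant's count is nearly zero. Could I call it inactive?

Too few reads would be the obvious objection, but the planned depth covers that.

What bothers me is inferring absence from a detector that accepts one chemical state, since anything in another state gives the same blank. Oxidized PTEN protein can fade from an antibody blot while still present, probably because the binding site is hidden. My ligase is just as selective. The ribozyme leaves a hydroxyl, so even a fully active version would score near zero, and I could condemn a harmless mutation.

In this background, an unidentified activity removes two nucleotides from that end and leaves a monophosphate, so the evidence of cleavage sits at +3. I'll inspect that position beside an unmutated control, normalizing to local RNA abundance. Since the fraction trimmed is unknown, I'll also map ends by cDNA circularization, which ignores phosphorylation. I'll call the mutant inactive only if it loses both +1 and +3 there.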